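In ovaries of F1 hybrids from Drosophila melanogaster Hmr^2 mothers and D. simulans w.501 fathers, the DSHB rat monoclonal anti-Vasa misses germ cells from the germarium through stage 3, including stem cells. Scoring with this antibody alone makes occupied germaria look empty and overstates germ cell loss. It does stain older hybrid egg chambers, so their signal gives false reassurance.

The monoclonal recognizes melanogaster Vasa but not simulans Vasa. The likely explanation for the missing signal is that the melanogaster allele switches on late in these hybrids, leaving early germ cells with only the simulans protein. Alternatively, melanogaster Vasa could be present at a level too low for the monoclonal to detect. Either way, a germarium that fails to stain with it cannot be called empty.

Use an antibody that recognizes both species' Vasa. A rabbit polyclonal with this property reveals early hybrid germ cells where the monoclonal shows none. One working recipe is a 1:500 dilution after 30 minutes of fixation in 3.7% formaldehyde. Confirm that your own antibody stains germaria of each parental species, and set imaging conditions on hybrid germaria. One way to identify cells independently of Vasa is to stain for alpha-spectrin, which marks spectrosomes in stem cells and cystoblasts and branched fusomes in dividing cysts, and for Traffic jam, which marks somatic cells.

Expect real germ cell loss too. In this cross, most germaria lack germ cells even with the cross-reactive antibody and even in the best-developed ovaries. The monoclonal's error is to hide the occupied minority.

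The monoclonal remains appropriate for pure melanogaster ovaries and for older egg chambers in this cross, where its signal begins after stage 3. A germarium that stains specifically with it also counts as occupied.

Whether the problem extends to other strains, the reciprocal cross, other species pairs or hybrid testes is not established. Use a cross-reactive antibody there anyway if you have one. Otherwise, stain a few hybrid and pure melanogaster gonads in parallel with the monoclonal and anti-alpha-spectrin, and examine cells containing spectrosomes or fusomes. Keep the monoclonal if these cells stain reliably for Vasa in both, fix the protocol if neither stains, and change antibodies if only the hybrid cells lack signal.

Before you call a hybrid germarium empty, score it with an anti-Vasa antibody validated against both parental species.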